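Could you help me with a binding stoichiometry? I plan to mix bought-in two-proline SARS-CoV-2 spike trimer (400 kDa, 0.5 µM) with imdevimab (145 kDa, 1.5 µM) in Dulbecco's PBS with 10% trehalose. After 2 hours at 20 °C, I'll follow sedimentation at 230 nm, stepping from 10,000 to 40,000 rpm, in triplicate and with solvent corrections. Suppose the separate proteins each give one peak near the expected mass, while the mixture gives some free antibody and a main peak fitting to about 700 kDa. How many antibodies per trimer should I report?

Let's start with the arithmetic: 700 minus 400 leaves 300 kDa, or about two antibodies. One would give 545 kDa and three would give 835, while anything containing two trimers exceeds 800. Now suppose two turns out to be wrong, and let's ask what could have fooled us.

Could we be looking at aggregate or contaminant from the stocks? We would need enough to make the main peak, yet each protein alone gives one peak at its expected mass. We can drop that idea. Those runs also show that our corrections for trehalose are working reasonably well.

What the separate runs can't show us is the complex's shape. A fitted mass depends on both sedimentation and boundary spreading, often through one frictional ratio shared across peaks. Mass scales with that ratio to the power 1.5, so underestimating it by roughly 11% would make 835 look like 700. Unresolved occupancies could also broaden the boundary and lower the fitted mass. Errors of that size are possible, but the complex should supply roughly 80% of our signal, so it will largely set the fit.

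We also have a check that doesn't depend on shape. We added exactly three antibodies per trimer, so full occupancy would leave essentially none free. Two bound would leave about 0.5 µM, and one bound about 1.0 µM. Imdevimab binds tightly enough that little should dissociate at these concentrations. Leftover antibody therefore argues against three, provided our input concentrations are right, and we can quantify it by comparing its peak area with the antibody-only run.

We should report about two imdevimab molecules per trimer, a complex of roughly 690 kDa, and check that about a third of the antibody remains free. That is the average occupancy at this mixing ratio, and it doesn't tell us how many Fab arms are engaged.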